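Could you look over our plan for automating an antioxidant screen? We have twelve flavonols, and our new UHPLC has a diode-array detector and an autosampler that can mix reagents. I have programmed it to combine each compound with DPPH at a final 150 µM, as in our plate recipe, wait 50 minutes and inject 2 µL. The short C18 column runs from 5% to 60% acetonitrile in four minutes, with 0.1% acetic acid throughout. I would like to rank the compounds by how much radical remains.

Establish the DPPH concentration before you queue any flavonols. A water-rich gradient converts the radical to its reduced form, DPPH-H, during the separation. At 150 µM you may have no control peak, and even 1 mM can vanish. Do not count on your fast run for protection, because water content matters much more than run time.

1. Remove the acetic acid, which can create extra peaks and spoil the separation of the two forms.
2. Inject methanolic DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM, using your four-minute gradient and 2 µL volume.
3. Integrate the radical at 517 nm and DPPH-H at 330 nm. DPPH-H comes out earlier and has no 517 nm band.
4. Plot the radical/DPPH-H area ratio against concentration. It climbs while system losses dominate and then flattens. Make sure the detector is not saturating, and choose a concentration on the flat part. This is the decision that matters most. Around 2.5 mM is a reasonable first guess, but it comes from a single column, and yours may differ.
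5. Reprogram the mixing. For 2.5 mM, combine five volumes of 3 mM DPPH with one of 3 mM flavonol, giving 0.5 mM flavonol. Use solvent in its place for the control. Dilute strong scavengers, which will consume most of the radical.
6. Calculate inhibition at 517 nm as 100 × (control area − sample area)/control area.
7. Inspect the calibration intercept, however good R² looks. A fixed loss L at concentration C would inflate inhibition by C/(C − L). For absolute values, convert areas to concentrations first and stay within the calibrated range.
8. Include flavone as an inactive check. Mixing should alter neither its peak nor the radical's. If possible, also confirm that a 30% acetonitrile start gives similar inhibition.

Repeat the concentration series whenever you change the column, gradient or injection volume.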